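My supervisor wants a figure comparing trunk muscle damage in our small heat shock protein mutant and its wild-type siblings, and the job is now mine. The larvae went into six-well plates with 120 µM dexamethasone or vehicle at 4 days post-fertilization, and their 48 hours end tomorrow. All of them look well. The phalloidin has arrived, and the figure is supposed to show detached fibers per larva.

Going directly to fixative could give me intact muscle everywhere, probably because idle larvae hardly strain their weakened fibers. To bring out any difference, I will let them swim at 39 °C for an hour, and only then anesthetize and fix. Vehicle groups get the same heating, while siblings from every group stay at 28.5 °C. That hour is only a starting value, so I will check for mild damage in treated wild types, nearly intact vehicle controls, and similar swimming across genotypes. My legend will say that detachment was measured under heat challenge.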